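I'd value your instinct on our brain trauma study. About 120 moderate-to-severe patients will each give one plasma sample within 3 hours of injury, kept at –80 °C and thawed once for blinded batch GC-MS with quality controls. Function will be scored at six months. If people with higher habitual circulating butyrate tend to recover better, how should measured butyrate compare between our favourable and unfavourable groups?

Your assay measures the butyrate in plasma at the moment of sampling, which is the small remainder of colonic production that escapes the gut lining and liver. The question is whether that still carries information about a patient's usual level.

Butyrate clears within minutes, so altered gut perfusion, liver extraction and resuscitation fluids could make draw time matter. Its source is steadier, though. Within three hours, essentially the same bacteria are fermenting food eaten before the injury, and antibiotics and hospital feeding have had little time to act. Timing differences should mainly add scatter. To reverse the comparison, acute changes would need to raise butyrate preferentially in patients who do badly. Impaired liver clearance could do that in some shocked patients, but reduced gut perfusion and dilution work the other way, so a general reversal seems unlikely.

Those last two effects do affect interpretation. If habitual butyrate had no relation to recovery, you would expect similar groups, or somewhat lower values in the sickest patients that tracked shock and fluid volume. Recording these alongside injury severity and draw time will help distinguish the explanations.

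At concentrations of roughly a micromolar, background butyrate or poorly separated isobutyrate could also obscure a difference. A suitable GC method resolves the isomers, and blanks and low-level controls reveal background problems. Neither should favour one outcome group in samples stored and thawed alike.

On your premise, I would expect measured butyrate to be higher on average in the favourable group, with considerable overlap. A single sample is a noisy guide to habitual levels, so the association will probably be weaker than the underlying one, and a small effect could be missed in 120 patients.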